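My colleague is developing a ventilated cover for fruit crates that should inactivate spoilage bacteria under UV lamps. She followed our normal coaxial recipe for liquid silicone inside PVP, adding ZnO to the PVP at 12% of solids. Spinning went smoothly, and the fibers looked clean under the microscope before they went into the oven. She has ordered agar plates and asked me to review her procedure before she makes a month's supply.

Most people would put the powder in the shell first, since that seems to place it at the surface without extra work. However, it can leave a nearly airtight film after curing and washing, even though only around 1 wt% ZnO stays behind. Her images cannot exclude this, because the shell keeps its shape regardless of the core. Neither can her plates, because a sealed film can still kill bacteria. The particles may disturb crosslinking or encourage the layers to mix, but neither explanation is established.

She should wash a cured piece, test its airflow, and make further batches in this order.

1. Spin with plain PVP onto a mesh held at 100 °C, including several mats to keep as controls.
2. Cure for 24 hours at the same temperature, then dissolve the shell with three ethanol rinses. Finishing both before adding ZnO matters most.
3. Place the supported mat in isopropanol containing 0.1–0.35 mg/mL ZnO, offering 4–14% of its mass. Divide ZnO mass by concentration to get the volume. A 100 mg mat dosed at 10% needs 10 mg, or 40 mL at 0.25 mg/mL. Expect aggregates if the dose exceeds roughly a fifth of the mat's mass.
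4. Attach the particles using 365 nm light at 5 mW/cm² for two hours, then rinse and dry.
5. Inspect the finished covers for fusion and compare their airflow at 100 Pa with the controls, which will themselves vary.
6. Test open covers against a UV-exposed, particle-free control, and take the lowest loading that works adequately. Light loadings may add no activity, while heavier ones can make airflow less consistent.
7. If the covers must also trap particles, measure filtration separately, because alcohol removes electrostatic charge.

Support for this route is limited to ZnO, silicone and PVP, so she should repeat the airflow check after any change of materials.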